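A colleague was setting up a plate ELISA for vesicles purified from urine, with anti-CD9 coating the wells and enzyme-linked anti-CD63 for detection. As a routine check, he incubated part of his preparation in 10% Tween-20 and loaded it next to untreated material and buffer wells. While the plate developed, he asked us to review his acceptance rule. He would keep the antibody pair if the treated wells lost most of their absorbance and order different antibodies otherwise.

A quick verdict from this plate could condemn a perfectly good antibody pair. The wells respond to anything that links CD9 to CD63, whether or not it is a whole vesicle. Tween-20 probably breaks vesicles into smaller pieces that retain both proteins, and concentrations up to 15% can push a two-marker signal upward by as much as two- to threefold. Persistent color would not demonstrate nonspecific binding.

He should repeat the check using prolonged sonication, aiming for pieces so small that few contain both targets. From one detergent-free stock, he should sonicate matched portions for 0, 5, 10, 20 and 30 minutes, keeping them cold. After loading equal inputs, he should divide each blank-subtracted absorbance by that of the unsonicated portion. The earliest time at which this ratio settles near zero becomes his control, and about 20 minutes is a reasonable expectation.

Support for this approach is narrow and comes from bead assays, so his own time course matters. If possible, he should also measure CD9 and CD63 separately, since damaged epitopes would erase the color too.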